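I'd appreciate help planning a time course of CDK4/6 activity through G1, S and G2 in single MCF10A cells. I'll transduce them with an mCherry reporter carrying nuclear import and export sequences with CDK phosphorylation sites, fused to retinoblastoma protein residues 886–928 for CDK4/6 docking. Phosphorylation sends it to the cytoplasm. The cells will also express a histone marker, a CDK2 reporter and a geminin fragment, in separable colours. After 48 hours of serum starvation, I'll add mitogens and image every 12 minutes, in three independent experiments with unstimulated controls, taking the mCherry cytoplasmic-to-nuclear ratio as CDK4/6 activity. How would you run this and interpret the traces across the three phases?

The ratio reports phosphorylation of the localisation sequences, whichever kinase is responsible. The Rb fragment favours CDK4/6 docking, but the sites remain CDK substrates that CDK2 can also phosphorylate. That matters little in early G1, when CDK2 activity is low. It rises through late G1, S and G2, however, so even modest cross-reactivity would produce a substantial, phase-dependent signal. I would expect this to be large enough to make steady CDK4/6 activity look like a continuing rise. Unstimulated controls won't reveal it, because both kinases are off.

Your CDK2 reporter lets you estimate that contribution. Keep the starvation and 12-minute imaging, and follow cells for roughly 30 to 36 hours after release. Segment nuclei with the histone marker and measure both reporters using a background-subtracted perinuclear ring. Use the onset of geminin accumulation as the approximate G1/S boundary, and exclude frames after nuclear envelope breakdown. Geminin won't cleanly separate S from G2, so that needs a PCNA marker or an endpoint EdU pulse with DNA staining.

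In parallel wells, add about 1 µM palbociclib acutely at different times. Cells already in S or G2 should retain CDK2 activity and some mCherry export. Once the response settles, regress their remaining mCherry ratio against their CDK2 ratio to obtain a slope and baseline. Check that a selective CDK2 inhibitor removes most of this residual signal, bearing in mind that CDK1 may contribute in late G2.

I would then report CDK4/6 activity as the mCherry ratio minus that baseline and the fitted slope times the CDK2 ratio, confirming in separate wells that palbociclib brings it near zero in each phase. The early G1 rise can be read largely as CDK4/6, but the raw ratio will overstate it from late G1 onwards. Only attribute an S/G2 rise to CDK4/6 if it survives correction and is palbociclib-sensitive.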